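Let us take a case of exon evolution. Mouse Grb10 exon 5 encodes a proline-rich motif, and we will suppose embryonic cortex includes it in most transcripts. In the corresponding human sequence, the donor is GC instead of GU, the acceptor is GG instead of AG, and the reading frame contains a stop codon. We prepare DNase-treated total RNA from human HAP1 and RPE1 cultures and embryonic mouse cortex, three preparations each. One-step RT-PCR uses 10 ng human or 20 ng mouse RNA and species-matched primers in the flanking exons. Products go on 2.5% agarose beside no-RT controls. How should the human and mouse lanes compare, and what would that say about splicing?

We begin with what the spliceosome needs. A GC donor is not fatal by itself, since a small minority of working introns begin with GC. The acceptor change is much more serious, because the second step of splicing depends on the terminal AG, and GG will not serve. We therefore expect the human machinery to pass over this sequence and join the flanking exons directly.

Primers in those flanking exons amplify both possible forms. A transcript containing exon 5 gives a longer product, and one lacking it gives a product shorter by the length of the exon. A 2.5% gel is well suited to separating such small fragments, and DNase treatment with empty no-RT lanes lets us attribute the bands to RNA.

We might wonder whether human cells include the exon and then destroy the transcript by nonsense-mediated decay, since its stop codon could make inclusion hard to see. For that to mislead us, the exon would first have to be spliced in efficiently, which the broken acceptor prevents. The same reasoning covers our comparison of cultured cells with cortex, because tissue-specific regulators cannot supply a missing AG. The twofold difference in RNA input may affect brightness, but it cannot alter product size, and we are comparing the forms within each lane.

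We thus expect all three mouse preparations to show a dominant longer band, perhaps with a fainter short band from transcripts that skip the exon. HAP1 and RPE1 should each show only the short product, at the size predicted for their own primers. This pattern would mean that mouse cortex usually includes exon 5, whereas the human sequence is an inactive remnant that is skipped, leaving human GRB10 without the proline-rich motif that this exon encodes.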